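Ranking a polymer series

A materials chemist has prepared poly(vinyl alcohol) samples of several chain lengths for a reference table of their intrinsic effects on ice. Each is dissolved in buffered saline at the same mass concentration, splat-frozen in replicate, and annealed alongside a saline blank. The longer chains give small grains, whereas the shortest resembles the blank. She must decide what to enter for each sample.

The ordinary comparison with saline is sufficient. Additional groups containing cells, with and without polymer, matter when one is explaining the survival of frozen cells, since a compound inactive by itself may inhibit recrystallization in their presence. This table concerns intrinsic activity, which is exactly what a cell-free assay measures. The chemist should average the ten largest grains per field, express each mean as a percentage of the blank, and state the variation between replicates. The shortest polymer is entered as showing no detectable inhibition under the conditions tested.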